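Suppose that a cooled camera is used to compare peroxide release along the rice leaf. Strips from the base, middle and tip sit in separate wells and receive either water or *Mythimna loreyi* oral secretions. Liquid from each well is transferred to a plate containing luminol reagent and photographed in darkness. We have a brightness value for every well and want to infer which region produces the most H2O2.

Model background-corrected brightness as L = kqH, where H is peroxide, k is sensitivity and q is the fraction of light surviving interference. Water standards assume q = 1. Crude secretions lower q even at 1:500, so H can climb without L increasing.

Dilution raises q but weakens elicitation, and heat is unlikely to restore it. Size, however, separates the apparently small inhibitor from large elicitors. Hence, dialyze at 3.5 kDa, apply the retained material at 1:100, and image samples at zero, one, three and five hours.

The evidence comes from tube luminometers, so verify on camera, without tissue, that q = (spiked sample − unspiked sample) / (spiked water − unspiked water) approaches one with 2 µM H2O2.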